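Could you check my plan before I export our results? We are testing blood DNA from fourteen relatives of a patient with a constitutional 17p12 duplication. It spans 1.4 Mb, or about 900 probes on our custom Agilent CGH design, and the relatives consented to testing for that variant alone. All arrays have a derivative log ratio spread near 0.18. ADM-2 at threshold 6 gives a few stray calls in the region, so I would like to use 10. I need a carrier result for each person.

Turning up the threshold is the usual way to clear stray calls, and its weakness is that it also clears real variants covering just two to five probes. Those often barely pass 6, whereas a broad, low ripple can survive on length alone. If you were hunting for single-exon changes, I would have you stay at 6 and judge calls by how far their individual probes move.

Your duplication covers 900 probes, and you are reporting nothing else. Its expected score is roughly 0.58 × √900 / 0.18, which is close to 100. Moving to 10 puts it at no risk, so go ahead.

1. Restrict the analysis to the consented region, with enough flanking probes to show the baseline.
2. Run ADM-2 at 10, with centralization and GC correction enabled.
3. Check that the original patient's duplication is recovered with those settings.
4. View each relative's plot. Carriers should show a plateau near +0.58 with the family's boundaries.
5. Confirm the results you will report by your normal independent assay, such as MLPA.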